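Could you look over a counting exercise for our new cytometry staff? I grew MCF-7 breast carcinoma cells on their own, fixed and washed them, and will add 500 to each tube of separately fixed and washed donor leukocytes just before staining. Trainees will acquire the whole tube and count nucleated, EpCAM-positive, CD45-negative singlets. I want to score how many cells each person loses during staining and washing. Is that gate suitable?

A hasty score could blame trainees for cells that the gate itself rejected, so consider whether your targets could carry CD45. That happens in patient blood, where tumor cells can take it up from leukocyte vesicles, and after hours of live coculture. Such samples call for a lineage cocktail and separate verification of the ambiguous events.

Your MCF-7 cells, however, grew alone and were fixed before meeting leukocytes that were themselves fixed and washed. They start out CD45-negative and have had no opportunity for that uptake. Your usual gate is right, and you need no extra markers or sequencing.

Set the boundaries using each fixed population stained alone, confirming that EpCAM staining survives fixation. Run an unspiked leukocyte tube for background. Then have everyone count nucleated, EpCAM-positive, CD45-negative singlets with the same template. Leave double-positive events out, since here they are most likely doublets or nonspecific staining.

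Calculate percent recovery as 100 × (spiked count − background count) / 500. Give each trainee replicate tubes so that dispensing variation does not decide the score.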